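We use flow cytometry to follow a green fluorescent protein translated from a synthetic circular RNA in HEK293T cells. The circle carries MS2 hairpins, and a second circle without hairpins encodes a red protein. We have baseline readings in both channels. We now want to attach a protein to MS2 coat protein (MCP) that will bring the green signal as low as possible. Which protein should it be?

Fluorescence arises from circle abundance multiplied by translation per circle, accumulated over the protein's lifetime. Dividing green by red approximately cancels delivery. Dividing again by a neutral fusion isolates the effector:

Remaining output = (green/red with effector) / (green/red with Flag-MCP).

This fraction falls whenever either abundance or translation falls. Nothing in it requires the effector to attack an RNA end, so lacking a cap and tail excludes no candidate. Indeed, the deadenylase CNOT7 represses even when catalytically inactive, whereas the decapping enzyme DCP2 appears ineffective. Recruitment of other machinery is a plausible but unproven explanation.

Choose by measured activity, starting with MCP fusions of CNOT7 and DCP1A. Each can remove over 90% of output. The familiar circle-decay factor YTHDF2 removes roughly 40%, although that applies to plasmid-derived circles.

Deliver each fusion as capped, tailed mRNA with RNase R-treated circles, and compare background-subtracted signals at 48 hours. Confirm that red stays steady and that repression requires hairpins. The evidence comes from luciferase, so check timing with your longer-lived fluorescent protein.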